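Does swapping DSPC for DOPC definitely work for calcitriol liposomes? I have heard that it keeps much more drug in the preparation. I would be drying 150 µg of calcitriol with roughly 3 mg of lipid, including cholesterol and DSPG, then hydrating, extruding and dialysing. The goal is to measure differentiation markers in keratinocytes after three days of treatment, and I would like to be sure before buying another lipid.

Yes, for retaining calcitriol through that preparation, it works. Expect about 60% to remain with DOPC, where DSPC leaves you about 2%. Diameter and zeta potential stay much the same, which is also why those measurements cannot tell a well-loaded batch from a poor one.

Add the drug in ethanol when making the film. After hydration and extrusion, dialyse overnight through a 100 kDa membrane into 400 mL of 10 mM phosphate, pH 7.4. Close to two fifths of the drug will still go missing, so the starting 150 µg is the wrong basis for dosing. Run each batch on reversed-phase HPLC at 252 nm. Dividing the post-dialysis concentration by the pre-extrusion concentration and multiplying by 100 gives your percentage loading.

What I cannot promise is that the drug stays inside the particles in culture medium, or that they act as strongly as DSPC liposomes dose for dose. Confirm your marker response against free calcitriol and empty liposomes at the same lipid level.

Buy the DOPC, and treat your keratinocytes according to the HPLC concentration.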